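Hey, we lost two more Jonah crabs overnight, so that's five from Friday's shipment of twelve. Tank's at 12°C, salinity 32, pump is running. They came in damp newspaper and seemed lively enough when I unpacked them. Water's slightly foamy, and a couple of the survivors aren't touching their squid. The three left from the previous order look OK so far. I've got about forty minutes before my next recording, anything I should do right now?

Yes, change some water now. Shipping stress probably started this, but foam and poor appetite suggest fouling, with ammonia or low oxygen.

- Remove any dead crabs and all the squid, and save a cup of water for testing.
- Replace about half the water with dechlorinated seawater near 12°C and salinity 32. If you're short of chilled water, change what you can.
- Add an airstone and check that the filter is flowing.
- Test the saved sample. Total ammonia or nitrite above about 0.5 mg/L calls for another change after recording.
- Move limp crabs to separate cold, aerated seawater.

Skip feeding for two days and test daily. If the water tests clean and only new crabs die, suspect the shipment and ask the supplier for credit.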